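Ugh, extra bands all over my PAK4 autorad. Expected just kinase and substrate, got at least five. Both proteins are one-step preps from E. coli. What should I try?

Most likely PAK4 is labelling fragments of itself or your substrate, plus a few E. coli proteins that came through the purification. That's common with one-step preps, and a contaminating bacterial kinase is much less likely.

Before repurifying, run kinase alone, substrate alone and both together, all with hot ATP. Add kinase-dead PAK4 (K350M) with substrate if you have it, or use the PAK inhibitor PF-3758309 at about 1 µM. Stain the gel and overlay it on the autorad. Bands in the kinase-only lane come from that prep, while those needing both proteins usually come from the substrate prep. Anything labelled without active PAK4 is bacterial activity, such as DnaK autophosphorylating near 70 kDa. A blot for each tag will identify fragments, though it will miss any that have lost the tag.

For fragments, induce overnight at 18 °C, lyse cold with protease inhibitors and purify the same day. If a ladder persists, put a different tag on each end and purify on both to select full-length protein. For contaminants, use less resin and wash with 500 mM NaCl, adding 20 to 40 mM imidazole for His tags. A wash with 5 mM ATP and 10 mM magnesium chloride helps remove chaperones. If that isn't enough, put the dirtier prep through ion exchange or gel filtration.

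You may also be driving the reaction too hard, which brings up poor substrates. Try 20 to 50 ng kinase with 1 to 2 µg substrate for 5 to 15 minutes at 30 °C. If the extras come from the kinase prep, preincubating it with 100 µM cold ATP for 30 minutes fills those sites before you add label and substrate.

If you only need a yes or no, a few extra bands are fine, provided the substrate band lines up with the stain and depends on active PAK4. To be sure of its identity, cleave off the substrate's tag and check that the radioactive band shifts accordingly.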